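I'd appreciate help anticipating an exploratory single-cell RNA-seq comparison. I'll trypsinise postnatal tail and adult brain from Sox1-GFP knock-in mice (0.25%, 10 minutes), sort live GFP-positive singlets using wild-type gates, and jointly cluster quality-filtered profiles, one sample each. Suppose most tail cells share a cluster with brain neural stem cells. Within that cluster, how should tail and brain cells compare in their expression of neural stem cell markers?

Let's start with what reaches the sequencer. GFP-positive cells will probably be rare in tail, so even a low false-positive rate could make contaminants a noticeable share of the sort. Suppose, roughly, that they make up 10–20%. Each still has its own profile, and fibroblasts or keratinocytes differ from neural stem cells across hundreds of genes. We would expect them to form separate clusters, so they could hardly pull most tail cells into the neural one.

Next we compare timescales. Trypsin acts on surface proteins for ten minutes, whereas we measure transcripts that mostly last an hour to many hours. Fos, Jun and heat-shock transcripts can rise within minutes, and short-lived ones such as Hes1 may shift, but that is far too little time to acquire a neural identity, particularly if we keep the cells cold afterwards.

Finally, we chose these cells because they cluster together, so similar marker expression is partly built in. A cluster reflects perhaps a couple of thousand variable genes and can tolerate differences in individual markers, but is unlikely to conceal the absence of the whole stem cell programme.

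We should therefore expect broadly comparable expression of markers such as Sox2, Sox1, Nes and Fabp7, with patchy detection of low-abundance transcripts like Sox1 in both. Differences are likelier in positional Hox genes, proliferation and stress genes. We can check this by plotting normalised, unintegrated expression by origin. It would support transcriptional resemblance, although it would neither independently confirm the clustering nor demonstrate stem cell function.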